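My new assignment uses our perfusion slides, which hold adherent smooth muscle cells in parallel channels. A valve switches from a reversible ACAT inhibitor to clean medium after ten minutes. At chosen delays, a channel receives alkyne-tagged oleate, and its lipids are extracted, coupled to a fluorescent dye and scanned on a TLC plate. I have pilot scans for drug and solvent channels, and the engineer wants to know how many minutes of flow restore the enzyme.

These bands report esterification inside living cells, which depends on both working ACAT and the cholesterol within its reach. Ten minutes of inhibition is enough to enlarge that pool. Switching the valve clears the drug and leaves the cholesterol, so I expect bright bands that exaggerate recovery, just as with a radioactive pulse.

I should keep the perfusion and change the assay. Before the switch and at each delay, I will lyse drug and solvent channels in buffered 2.5% CHAPS with 1 M KCl, pooling channels if protein is scarce. One volume goes into ten volumes of mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol), swamping the cells' own supply. After five minutes of chilling, I will add albumin-bound radiolabeled oleoyl-CoA for ten minutes at 37°C and count the separated ester. Recovery is the blank-corrected rate per milligram divided by its time-matched solvent value.

I cannot assume this compound's inhibition survives lysis, so I will first check dose dependence in unflushed channels, along with assay linearity. The scans remain useful as a record of cellular flux.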